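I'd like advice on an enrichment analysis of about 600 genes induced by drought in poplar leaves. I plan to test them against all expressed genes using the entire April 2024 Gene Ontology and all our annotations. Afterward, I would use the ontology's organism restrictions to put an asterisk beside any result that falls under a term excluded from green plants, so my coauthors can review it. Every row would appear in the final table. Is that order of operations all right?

Yes, that order works. The organism restrictions become a hazard when excluded terms and their descendants are cut out before testing. For green plants in the April 2024 release, such a cut discards some curated annotations. Arabidopsis root genes, for instance, lose epidermal cell fate specification because epidermis development, above it, is marked as absent from plants. A function removed that way never gets the chance to appear enriched.

In your design, the whole ontology enters the test, and the restrictions only add a mark afterward. An asterisk cannot alter a gene count, a P value or the number of tests, and every row remains visible. Nothing is being pruned, so you need no list of exceptions or specially built plant vocabulary.

Propagate the annotations to their ancestors as usual, test the induced genes against your expressed background, and correct for multiple testing. Then add the asterisks, with a footnote saying that they identify terms for review, and send the full table to your coauthors.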